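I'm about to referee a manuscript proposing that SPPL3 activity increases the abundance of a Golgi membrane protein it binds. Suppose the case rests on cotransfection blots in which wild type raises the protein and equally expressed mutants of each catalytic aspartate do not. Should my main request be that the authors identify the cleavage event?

Both inactive controls lack an aspartate. In the relative SPPL2c, such mutations also weaken binding to Frey and prevent its rise on coexpression, whereas an inactive PAL-motif mutant still raises it. SPPL3 might do likewise.

Request replicated blots adding a PAL mutant, which retains both aspartates, at matched expression and with inactivity verified on a known substrate. If the Golgi protein still rises, the proteolysis claim must go. If it doesn't, the authors should show that their mutants still bind it before favoring cleavage. Make this experiment your main request.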